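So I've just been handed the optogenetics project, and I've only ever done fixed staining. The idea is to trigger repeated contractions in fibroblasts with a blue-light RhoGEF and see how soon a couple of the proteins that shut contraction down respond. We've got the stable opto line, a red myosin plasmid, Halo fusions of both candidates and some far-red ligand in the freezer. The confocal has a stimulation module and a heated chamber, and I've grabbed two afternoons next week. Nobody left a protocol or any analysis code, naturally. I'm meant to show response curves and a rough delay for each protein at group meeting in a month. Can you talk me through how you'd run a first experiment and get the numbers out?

Use the first afternoon to get contractions working and the second to record.

- A day ahead, transfect myosin plus one candidate per glass-bottom dish, including a Halo-only control if available. Keep them dark.
- Label with 100 nM ligand for 30 minutes, wash, and image at 37°C, finding cells without blue light.
- Capture both channels every two seconds. After a two-minute baseline, give a small region three one-second 488 nm pulses, five minutes apart. Start near 1% power, increasing power or duration until myosin responds.
- Aim for eight cells per candidate, plus unstimulated controls.

In Fiji, draw a small fixed box inside the responding patch, using only the myosin channel. Compare it with the whole cell, since your candidates might just redistribute toward myosin, leaving the cell's mean flat. Measure both with Multi Measure, subtract background, divide by baseline and average each cell's pulses. Plot those curves, and take the delay within the box as each candidate's time to half-maximum minus myosin's.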